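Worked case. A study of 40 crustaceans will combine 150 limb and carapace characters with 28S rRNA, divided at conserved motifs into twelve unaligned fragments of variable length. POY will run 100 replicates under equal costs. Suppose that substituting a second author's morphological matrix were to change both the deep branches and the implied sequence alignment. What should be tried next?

The telling feature would be that identical sequences receive different homologies when other data change. Wherever measurements are interpreted during a combined fit, their interpretation can bend toward the accompanying evidence. They then cease to be an independent check on it.

Here each matrix favors a tree, and direct optimization shifts nucleotides to make that tree cheaper. Either author could wrongly claim that 28S agrees with the anatomy. More replicates would only pursue the same score more thoroughly.

The next step is to withdraw that freedom wherever secondary structure establishes homology. Align the sequences to structural templates and enter the secure regions as prealigned, with equal costs and gaps as a fifth state. Optimize only the ambiguous regions, individually, placing alternative structures and insertions in different helices in separate fragments.

Repeat the combined search with each matrix at weight one, and compare both results with a tree from the sequences alone. The deep branches should now depend less on the matrix chosen. Report any that still change as sensitive to morphological coding.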